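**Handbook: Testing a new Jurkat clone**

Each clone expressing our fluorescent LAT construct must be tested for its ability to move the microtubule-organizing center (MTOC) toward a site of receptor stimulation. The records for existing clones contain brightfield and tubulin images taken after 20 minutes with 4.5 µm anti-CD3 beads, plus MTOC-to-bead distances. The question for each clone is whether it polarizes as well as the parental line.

1. **Test clones on flat glass.** Jurkat cells can engulf anti-CD3 beads efficiently, so a clone could pass merely because an internal bead lies beside its MTOC. Brightfield can miss this.
2. **Prepare the stimulus.** Coat chambers with 25 µg/ml anti-mouse IgG (one hour, 37°C) to capture cells preincubated with 1 µg/ml mouse anti-CD3 (20 minutes, on ice).
3. **Plate for 15 minutes at 37°C.** Fix with warm 4% paraformaldehyde, since cold disrupts microtubules.
4. **Apply phalloidin and rabbit anti-tubulin.** Anti-mouse detection would also label the anti-CD3.
5. **Collect stacks at 0.2 µm spacing.** To avoid selection, score all cells in random fields, at least 70 per clone. Require a centered MTOC at the glass in both side views.
6. **Verify bead position in any bead experiment, including those with primary T cells.** These also engulf beads, and the scoring error is unmeasured in both cell types. Count uptake in membrane-labeled stacks, score only confirmed external beads and retain the assay only if uptake is rare.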